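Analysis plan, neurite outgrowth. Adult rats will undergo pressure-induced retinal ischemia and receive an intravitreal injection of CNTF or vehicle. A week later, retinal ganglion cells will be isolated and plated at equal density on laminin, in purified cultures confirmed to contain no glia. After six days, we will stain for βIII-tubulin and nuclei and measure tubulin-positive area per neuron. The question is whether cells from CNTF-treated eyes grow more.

Tubulin-positive area per neuron will be the primary outcome, as proposed.

This measure needs more care when whole pieces of retina are cultured after ischemia and injection. Such explants send out extra glia, some of which express βIII-tubulin and can be scored as axons. That design calls for a GFAP co-stain and a count of GFAP-negative fibers. Our animals receive the same procedures, but the cultures we will image have no glia in them. Every labeled structure is therefore neuronal, and a GFAP channel would give us nothing to exclude.

We will sample fields at preset positions, hold acquisition settings constant, and apply one threshold to all coded images. Labeled area will be divided by the number of neurons in each field. Wells from the same isolation will be averaged, and independent isolations will serve as replicates. Because cell bodies and dendrites contribute to the signal, we will describe the outcome as total neuronal area. The CNTF and vehicle groups will be compared on that value, with a confidence interval for the difference.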